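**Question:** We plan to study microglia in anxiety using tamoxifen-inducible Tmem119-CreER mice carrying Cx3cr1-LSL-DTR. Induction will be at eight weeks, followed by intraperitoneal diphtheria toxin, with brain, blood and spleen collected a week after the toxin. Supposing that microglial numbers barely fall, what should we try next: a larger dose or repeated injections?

**Best answer:** Either would push harder on every cell that fits your marker rule. Identity markers are often shared with populations that nobody examined, whose contribution then gets attributed to the target. Water testers meet this when other bacteria turn Legionella test wells brown, making an outlet seem to resist disinfection.

Your likely bystanders are lung interstitial macrophages, which express both Tmem119 and Cx3cr1 in adulthood, so adult induction may not spare them. With constitutive Cre they disappear at 50 ng, roughly a tenth of the dose that reduces microglia. For your line, this remains a suspicion.

Before escalating, screen both genes across organs to select tissues, including lung. Run 0, 50, 150 and 500 ng, harvesting on days 1, 3 and 7. The early counts should reveal whether lung cells are already gone while the brain has yet to respond.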